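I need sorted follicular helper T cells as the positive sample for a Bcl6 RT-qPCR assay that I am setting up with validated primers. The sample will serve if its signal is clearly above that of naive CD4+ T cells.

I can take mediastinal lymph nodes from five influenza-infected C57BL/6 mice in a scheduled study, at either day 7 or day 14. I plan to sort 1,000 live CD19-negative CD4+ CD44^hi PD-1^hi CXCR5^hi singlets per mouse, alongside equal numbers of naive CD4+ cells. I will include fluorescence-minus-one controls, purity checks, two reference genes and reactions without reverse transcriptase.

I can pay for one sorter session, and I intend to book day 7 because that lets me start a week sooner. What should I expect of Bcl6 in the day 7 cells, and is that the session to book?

By day 7, the mediastinal nodes should have a strong T cell response, although germinal centres will still be forming. My PD-1 high, CXCR5 high gate will probably contain developing follicular helpers alongside fewer mature germinal centre cells than at day 14. That should be fine, because Bcl6 rises early in this differentiation and helps establish the very phenotype I am sorting on.

Other cells could share the gate. Recently activated effectors can express PD-1 and some CXCR5, but requiring high levels of both should exclude most of them. Follicular regulatory cells may come through, but they also express Bcl6, so they do not spoil a positive sample. Germinal centre B cells stuck to T cells could contribute misleading signal, but the CD19 exclusion, singlet gate and purity checks already address that.

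Naive CD4 cells contain some Bcl6 transcript, so I should expect a measurable signal in the comparator, and the RNA difference may be less striking than protein staining would suggest. I expect the sorted helpers to be several times higher, though I cannot predict the exact ratio. That is enough for my criterion, and five paired samples will show whether the separation is consistent.

Yield seems unlikely to limit me. An inflamed draining node should supply 1,000 gated cells even if they make up a small percentage of its CD4 population, and that input should be adequate for an expressed transcript with validated primers. Activated cells contain more RNA than naive cells, so equal cell numbers alone could exaggerate the difference, but I am normalising to two reference genes. The reactions without reverse transcriptase cover genomic DNA, and the fluorescence-minus-one controls help with the CXCR5 boundary.

Day 14 might give more mature cells and a somewhat larger difference, though results differ between labs on whether Bcl6 within this gate rises as germinal centres mature. But I need only a clear positive, and I am fairly confident that day 7 will provide one. I will book day 7 and run the sort as planned.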